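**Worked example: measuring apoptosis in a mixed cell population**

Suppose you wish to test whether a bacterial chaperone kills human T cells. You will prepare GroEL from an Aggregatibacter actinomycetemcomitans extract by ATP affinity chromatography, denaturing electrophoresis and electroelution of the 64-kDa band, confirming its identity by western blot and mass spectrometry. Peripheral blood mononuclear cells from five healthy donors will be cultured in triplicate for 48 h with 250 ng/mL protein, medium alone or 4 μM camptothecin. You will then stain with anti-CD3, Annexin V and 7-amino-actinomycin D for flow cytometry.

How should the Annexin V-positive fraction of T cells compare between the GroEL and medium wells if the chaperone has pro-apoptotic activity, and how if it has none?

Begin with what is counted. The CD3 gate selects T cells from the mixture, and Annexin V marks exposed phosphatidylserine. Cells that bind Annexin V but exclude 7-amino-actinomycin D are in early apoptosis, while those positive for both are late apoptotic or dead. Some T cells die spontaneously over 48 h, so each donor's medium wells set the baseline. Camptothecin shows that induced apoptosis can be detected.

Because the protein comes from a Gram-negative bacterium, you might ask whether lipopolysaccharide could be responsible for any killing. A western blot and protein identification by mass spectrometry would not reveal it. To change the answer, however, enough would have to survive purification and then kill a measurable share of resting T cells.

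The purification works against this. After affinity selection, SDS dissociates lipopolysaccharide from protein, and most of it migrates well away from the excised 64-kDa band. The product is then used at only 250 ng/mL, so contamination at an illustrative 0.1% by mass would supply 0.25 ng/mL. Such a trace can make monocytes secrete cytokines, and it would matter if cytokines were your readout. Resting human T cells, though, respond poorly to lipopolysaccharide directly, and most remain viable in mononuclear cultures deliberately stimulated with hundreds of times that amount. Trace endotoxin is therefore an unlikely source of a substantial rise in T-cell apoptosis here.

Average the triplicates and compare the conditions within each donor, treating the five donors as the independent replicates.

**If GroEL is pro-apoptotic, the Annexin V-positive fraction of T cells should be consistently higher in the GroEL wells than in medium alone. If it has no such activity, the two fractions should be about equal.** Camptothecin should raise the fraction in either case.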